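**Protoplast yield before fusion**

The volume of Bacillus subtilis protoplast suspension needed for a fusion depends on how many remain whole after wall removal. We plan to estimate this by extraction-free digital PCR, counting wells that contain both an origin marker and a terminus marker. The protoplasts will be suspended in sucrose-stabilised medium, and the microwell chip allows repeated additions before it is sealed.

1. Load protoplasts alone, diluted in stabilising medium. PCR reagents lyse gonococci, I suspect through alkalinity, and protoplasts might also burst during even a hurried premix, understating yield.
2. Add PCR mix, then oil immediately, so that exposure begins inside the wells.
3. Compare with rapid premixing, using equal inputs in replicate. Sequential loading is serviceable for gonococci, but any advantage here needs demonstrating. Fewer double positives or more singles after premixing signal distortion.
4. Confirm that cells-first counts match a chamber count, then use them to set the fusion volume.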